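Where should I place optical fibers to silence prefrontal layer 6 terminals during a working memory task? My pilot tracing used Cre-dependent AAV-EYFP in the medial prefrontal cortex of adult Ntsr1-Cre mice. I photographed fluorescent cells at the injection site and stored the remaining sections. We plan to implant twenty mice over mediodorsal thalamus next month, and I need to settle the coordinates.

Stain those stored sections first, because your fibers could miss the labeled pathway. Prefrontal results vary between labs. GN220 can give sparse layer 5a labeling with heavy accumbens innervation, while a line listed as GN209 gives predominantly layer 6 corticothalamic labeling. Founder line remains an untested explanation.

Identify your stock, immunostain EYFP, and inspect accumbens alongside thalamus. Counterstain to distinguish layer 5a, between the calbindin and Ctip2 bands, from FoxP2-rich layer 6. Implant only after verifying layer 6 cells and thalamic axons. Otherwise, pilot FoxP2-Cre, which also labels some layer 5 cells and axons in the ventral tegmental area.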